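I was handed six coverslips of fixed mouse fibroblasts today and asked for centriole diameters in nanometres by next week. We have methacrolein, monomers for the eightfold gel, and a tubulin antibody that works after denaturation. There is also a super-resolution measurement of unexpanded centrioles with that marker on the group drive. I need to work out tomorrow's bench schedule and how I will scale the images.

My habit would be to anchor for a few hours and divide everything by the gel factor, but with methacrolein that could put me about 40% low. Centrioles treated that long stretch only around fivefold while the gel reaches eightfold. A ruler beside the gel would never warn me.

So the timer matters most tomorrow. I will use 0.1% at 37 °C for nine minutes, inside the 7–10 minute window. Even drifting to 20 minutes would cost roughly 15% of the diameter, and cutting down to three would lose size too. I will stagger the coverslips and have PBS ready for three five-minute washes before any monomer goes on.

Since the window is not backed by much evidence, I will process just two coverslips first. After denaturing, staining, and re-expanding, I will measure about 20 end-on rings at the same height and divide their mean by our unexpanded value. If that equals the gel factor, I can scale normally. If not, the remaining four get 3, 7, 10, and 20 minutes.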